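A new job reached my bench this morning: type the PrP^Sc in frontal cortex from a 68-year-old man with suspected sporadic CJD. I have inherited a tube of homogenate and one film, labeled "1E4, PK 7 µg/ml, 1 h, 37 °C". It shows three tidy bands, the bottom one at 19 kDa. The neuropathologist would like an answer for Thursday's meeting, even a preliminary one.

My instinct says type 2, since incomplete digestion ought only to leave longer pieces. But that reasoning fails for 1E4 at 7 µg/ml. Type 1 can appear about 2 kDa too small there, with its 21 kDa band taking over only above 25 µg/ml. Abnormal PrP that is mostly PK-sensitive can look the same. Perhaps the antibody prefers a short fragment that more enzyme removes, though that is unproven. A better gel would not help. I need to learn which band lasts.

First I will split the homogenate equally and digest at 0, 5, 10, 25, 50 and 100 µg/ml, keeping the hour at 37 °C. Our type 1, type 2 and non-CJD brains get the same six treatments. Everything goes on paired blots, one for 1E4 and one for 3F4.

Before looking at his lanes, I will find where the controls show 21 kDa, 19 kDa and a blank, respectively. Those are the only doses I can type from, probably 50 and 100.

Then I will trace his band upward through the series. If it holds at 19 kDa and shows with 3F4, I have support for type 2. If it yields to 21 kDa, that means type 1, and the early band is no evidence of a mixture. Both would have to hold for me to suspect one.

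Should it vanish around 25 with nothing on 3F4, I will assign neither and pursue PK-sensitive PrP^Sc, requesting PRNP sequencing and immunohistochemistry against non-CJD sections. A ladder of five 1E4 bands would make me think of variably protease-sensitive prionopathy.

The shift is known from so few brains that I cannot give odds on it, and my own controls must set the cutoff. If Thursday comes first, I will say: "There is a 19 kDa band with 1E4 after 7 µg/ml PK for one hour at 37 °C. The type is undetermined." I will not offer a provisional type 2.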